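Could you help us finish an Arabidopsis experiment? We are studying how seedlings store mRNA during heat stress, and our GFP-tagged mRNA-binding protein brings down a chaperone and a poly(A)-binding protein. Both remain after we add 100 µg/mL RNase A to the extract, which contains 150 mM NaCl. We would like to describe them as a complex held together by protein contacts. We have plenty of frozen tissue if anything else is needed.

The standard test is a single digestion in extraction buffer, but it only detects bridges that the enzyme can reach. Some mRNA-protein particles withstand your dose at 150 mM NaCl, apparently because they are densely packed. The evidence is narrow and may not extend to seedlings, so check your own material.

1. Divide cleared extract into pairs at 150, 450 and 600 mM NaCl. The salt must be present during digestion.
2. Add 100 µg/mL RNase A to one member of each pair and buffer to the other. Incubate them alike, and check how much RNA remains.
3. Capture the bait, wash all samples the same way and blot.
4. Express partner/bait after digestion as a fraction of partner/bait in the matching control, using about four independent extracts.

Release by RNase only at raised salt points to sheltered RNA. If the control also loses the partner, try an intermediate concentration. Persistence throughout supports your description without establishing direct contact. For the poly(A)-binding protein, confirm persistence with RNase I, because RNase A largely spares poly(A).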